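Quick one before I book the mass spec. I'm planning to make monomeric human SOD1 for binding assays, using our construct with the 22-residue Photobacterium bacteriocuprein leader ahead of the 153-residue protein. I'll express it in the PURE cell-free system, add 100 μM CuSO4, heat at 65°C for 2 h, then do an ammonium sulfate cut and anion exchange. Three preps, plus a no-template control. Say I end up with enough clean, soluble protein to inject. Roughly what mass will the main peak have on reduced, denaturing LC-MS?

Let's start with what the ribosome makes: 22 leader residues plus 153 of SOD1, or 175 altogether. In E. coli, that leader sends the chain to the periplasm, and signal peptidase removes it at the membrane, leaving roughly 15.8 kDa. PURE contains purified translation components, with no membranes or signal peptidase, so the leader stays on and adds roughly 2.3 kDa. Standard PURE also lacks deformylase and methionine aminopeptidase, so we expect the initiating formylmethionine to remain.

Could the workup remove the leader anyway? Copper can promote backbone cleavage during heating, and with air and the mix's reducing agent it can oxidize methionine, histidine and cysteine. But to give us mature SOD1 as the main peak, it would have to cut most chains at just the right bond. Much of our 100 μM copper will be bound by thiols, amino acids and protein, so that is unlikely. Oxidation peaks in steps of 16 Da, perhaps with some clipping, are more plausible.

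The hydrophobic leader could also encourage aggregation at 65°C, sticking to tubes, or a shift in where the protein salts out and elutes. Those affect recovery, and we're assuming we have enough. Neither ammonium sulfate nor anion exchange cleaves the chain. Finally, reduction and denaturing LC open the disulfide and release the metals, so we add no mass for copper.

We should therefore expect a main peak at roughly 18.1 to 18.2 kDa, the uncleaved precursor. For the exact value, we calculate all 175 residues, including the monomerizing substitutions, and add 28 Da for the formyl group. If we want mature SOD1 for binding assays, we should use a leaderless template in PURE, allowing for its extra formylmethionine, or express this construct in E. coli and recover it from the periplasm.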